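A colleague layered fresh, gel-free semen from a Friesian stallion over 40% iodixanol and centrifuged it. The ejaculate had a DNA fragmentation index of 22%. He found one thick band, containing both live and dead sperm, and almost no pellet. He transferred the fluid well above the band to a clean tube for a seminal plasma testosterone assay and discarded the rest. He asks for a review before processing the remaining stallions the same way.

**Review:** The procedure suits its purpose, and he can continue.

A mixed band would concern me if he were harvesting sperm for their DNA quality. Damaged stallion sperm float on 40% iodixanol just as healthy ones do, and parting them requires a 30% sample layer between 40% and 20%, with collection at its upper boundary. However, he keeps only the fluid. All he needs from the spin is to move cells out of the plasma, and it makes no difference which kinds end up together in the waste. The tiny pellet is expected, since very few sperm are dense enough to cross that cushion. Mixing iodixanol into the semen would merely dilute what he wants to measure.

He should keep aspirating well clear of the band to avoid carrying over cells or medium. He should then inspect a drop under the microscope and spin the fluid again if sperm remain. With consistent processing times and the assay's normal controls for seminal plasma, the other samples can follow the same routine.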